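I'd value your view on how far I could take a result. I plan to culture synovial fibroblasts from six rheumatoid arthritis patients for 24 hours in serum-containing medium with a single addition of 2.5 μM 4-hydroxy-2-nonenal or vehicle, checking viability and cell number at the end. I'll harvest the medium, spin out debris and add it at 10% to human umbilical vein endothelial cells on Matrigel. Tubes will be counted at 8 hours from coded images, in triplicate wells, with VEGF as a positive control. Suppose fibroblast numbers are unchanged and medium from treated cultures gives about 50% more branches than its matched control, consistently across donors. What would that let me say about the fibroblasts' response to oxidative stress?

The first question is whether the endothelial cells are responding to the fibroblasts or to leftover 4-hydroxy-2-nonenal. Even with no loss, tenfold dilution would leave only 0.25 μM. In practice, the aldehyde reacts with serum proteins and is metabolised by cells within minutes to hours, so after 24 hours the free concentration should be roughly in the low nanomolar range or below. A substantial fraction would have to survive to explain 50% more branching, which is implausible. Protein adducts persist, but are unlikely to be potent enough at this dose. Treated medium incubated without cells would confirm this.

The other risk is generalising too far. This aldehyde is one product of lipid peroxidation and signals largely by modifying proteins, so it does not represent every form of oxidative stress.

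With cell numbers unchanged and the effect consistent across donors, the result would support saying that a low, non-cytotoxic dose of this oxidative stress mediator makes rheumatoid synovial fibroblasts condition their medium with greater pro-angiogenic activity, as measured by tube formation in vitro. Altered secretion is the likeliest explanation. It would not identify VEGF or any other factor, show that the response is specific to rheumatoid cells, or establish vessel growth in the joint.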